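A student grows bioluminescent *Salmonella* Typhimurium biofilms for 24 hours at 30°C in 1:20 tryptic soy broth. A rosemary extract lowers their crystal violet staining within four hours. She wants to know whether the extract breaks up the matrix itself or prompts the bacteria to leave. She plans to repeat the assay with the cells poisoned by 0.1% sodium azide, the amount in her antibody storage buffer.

**1. If the extract still works, what has she learned?**

She has learned very little. Preservative doses can leave biofilm cells responsive, so a cellular response could pass for direct matrix attack. Expect to need about 6% (w/v) azide for 2 hours, sixty times her dose.

**2. How should she choose the concentration?**

Evidence for 6% is narrow, so she should expose established biofilms to 0.5–10% azide in her broth, beside azide-free wells, reading luminescence every 15 minutes overnight. She needs the lowest dose and shortest pretreatment that keep light at background throughout the assay. These amounts can kill, so she must weigh azide in a fume hood and wash it out before acidic staining steps.

**3. What would show that active cells are required?**

After pretreatment, she compares extract with vehicle for 2 and 4 hours, both in full-strength azide and after its removal. Azide alone must preserve biomass, and wells with extract plus azide must stay dark. Dispersal that stops under azide and returns after removal supports a cellular response.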